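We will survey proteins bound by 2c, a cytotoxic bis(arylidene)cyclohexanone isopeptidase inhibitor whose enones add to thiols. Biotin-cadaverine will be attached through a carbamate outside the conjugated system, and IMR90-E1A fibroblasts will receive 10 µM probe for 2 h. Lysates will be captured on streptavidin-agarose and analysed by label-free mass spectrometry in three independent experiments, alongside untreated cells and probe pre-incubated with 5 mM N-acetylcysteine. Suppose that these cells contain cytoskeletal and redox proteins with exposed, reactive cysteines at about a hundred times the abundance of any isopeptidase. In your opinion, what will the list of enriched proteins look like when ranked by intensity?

Let's start with what this kind of pull-down was built for: probes that bind irreversibly and still behave like the drug once tagged. Reading intensity as target preference also needs recognition strong enough to overcome differences in abundance. Do we have those properties?

The tag could slow uptake and reduce killing. However, we attach it outside the conjugated system, so both enones should keep their reactivity. Even severalfold poorer uptake would mostly shrink the whole signal. To reverse the ranking, the tag would have to create a large preference for isopeptidases, which is unlikely.

Irreversibility is less certain, because thiol adducts of these enones can undo by retro-Michael reaction during washing. We may lose some yield, so we keep capture cold and brief, without added thiols. But abundant proteins would have to be recovered roughly a hundred times less efficiently to lose their lead, and we have no reason to expect that across so many different cysteines.

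That leaves recognition, of which a small electrophile offers little compared with a ubiquitin-based probe. Intensity roughly follows abundance times the fraction labelled, so a protein a hundred times more plentiful, labelled at just 5%, supplies five times as many molecules as a fully labelled isopeptidase.

We should therefore see a long list headed by cytoskeletal and redox proteins, plausibly actin, tubulins, cofilin, vimentin and peroxiredoxins, with isopeptidases low down or undetected. Endogenous biotinylated carboxylases should cancel against untreated cells. The leading hits should fall with N-acetylcysteine, supporting real thiol-dependent binding, although their rank won't tell us which ones cause death.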